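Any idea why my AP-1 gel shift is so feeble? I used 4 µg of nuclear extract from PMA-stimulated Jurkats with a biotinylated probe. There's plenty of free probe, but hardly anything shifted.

My best bet is too little active AP-1 in the extract. PMA alone can be a modest stimulus in Jurkats, and Fos needs time to be made. Try 50 ng/mL PMA plus 1 µM ionomycin for two to four hours. Extract nuclei in about 0.4 M NaCl with fresh protease and phosphatase inhibitors, and freeze single-use aliquots.

Next I'd suspect the binding reaction, especially old DTT, since oxidised Fos and Jun bind poorly. Use 8 to 10 µg of extract in 20 µL with 1 mM fresh DTT, 5% glycerol and about 20 fmol of probe for 20 minutes at room temperature. Keep total salt at 50 to 100 mM, counting what the extract brings, and titrate poly(dI-dC) from 0.25 to 1 µg.

Strong free probe means detection works, but unannealed oligo lights up too. If in doubt, heat the strands to 95°C and cool slowly.

To separate these, blot your extract for c-Fos and c-Jun alongside an unstimulated one. Weak bands implicate stimulation or extraction, while strong induction points to the reaction or probe. If the shift smears, run a cold 5% gel in 0.5× TBE. Once you have a band, confirm that a 100-fold excess of unlabelled probe removes it and a mutant competitor doesn't.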